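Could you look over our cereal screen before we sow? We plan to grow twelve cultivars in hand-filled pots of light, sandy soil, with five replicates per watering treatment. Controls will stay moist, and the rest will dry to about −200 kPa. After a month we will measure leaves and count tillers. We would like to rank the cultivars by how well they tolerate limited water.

Plan to separate drying from hardening, or your ranking may mostly reflect root impedance. Loosely filled loamy sand can reach roughly 1 MPa at your target, beyond the 0.75 MPa that restricts wheat leaves and tillering without any water deficit.

Take penetrometer readings as the pots dry. Alongside them, grow every cultivar in sand columns standing in nutrient solution, with 17 kg on a 14 cm surface disc and foam dummies for controls. Compare stressed-to-control leaf length ratios between the two systems. Agreement points to impedance, although it falls short of proof.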